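An assay underestimates a pathway whenever a bypass can keep its signal going.

Mouse nerves given 10 mM lidocaine need two ion channels to release the peptide CGRP. At 30 mM, release also occurs by a channel-independent route, and normal and knockout nerves become hard to distinguish.

In plants, bleaching around veins is used to track a silencing RNA between cells. Movement mutants can still bleach, probably because the RNA has other roads, including the sap. Making it in the leaf's outer layer forces it across the interface of interest. Each assay becomes informative when its alternative route is restricted.

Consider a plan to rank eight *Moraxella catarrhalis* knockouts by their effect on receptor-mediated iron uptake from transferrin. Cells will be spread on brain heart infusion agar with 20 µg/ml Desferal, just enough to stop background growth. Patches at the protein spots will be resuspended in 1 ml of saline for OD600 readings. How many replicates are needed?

The optical density adds together growth from every iron source, as peptide release and bleaching add together their routes. Here the receptor is the pathway under test, and the bypass is probably capture of iron that transferrin releases. Severe defects will read as normal, and replication will only make that wrong ranking more precise.

A lawn-free plate does not ensure receptor dependence, for at 20 µg/ml a mutant without the receptor TbpA grows like wild type. First run those two strains across 10–50 µg/ml, retaining concentrations where the mutant fails and wild type stays strong. Expect 30–50. One setting is insufficient, because at 40–50 even loss of the accessory transporter CopB abolishes growth. Allow five or six replicates per knockout at each end of the accepted range, with both controls in every run.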